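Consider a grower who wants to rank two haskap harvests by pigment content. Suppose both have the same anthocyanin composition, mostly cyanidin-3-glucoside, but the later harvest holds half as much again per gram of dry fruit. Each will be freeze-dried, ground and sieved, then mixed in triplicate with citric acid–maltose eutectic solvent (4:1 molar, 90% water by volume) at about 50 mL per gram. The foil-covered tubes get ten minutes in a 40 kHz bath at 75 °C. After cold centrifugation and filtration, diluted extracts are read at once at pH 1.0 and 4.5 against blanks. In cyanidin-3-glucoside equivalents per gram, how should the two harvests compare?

Besides extracting pigment, citric acid carries over into the assay and could pull the pH 4.5 buffer down, leaving some anthocyanin coloured and shrinking the absorbance difference. The solvent contains roughly 0.5 M acid, but such dark extracts need roughly thirty- to fiftyfold dilution. That leaves 10–20 mM against the usual 0.4 M acetate, shifting pH by only a tenth or two. The resulting error is small and nearly proportional in both harvests.

Heat, sonication and maltose breakdown products could destroy pigment. However, ten minutes at 75 °C in dark, acidic solution is short against a half-life of hours. With identical anthocyanin composition, both samples should lose a similar small fraction.

Pigment could also remain on the pulp or filter, or exceed the solvent's capacity. At roughly 0.3–1 mg/mL it is well within solubility, while the large liquid volume and acidity favour release. Distorting the ratio would require a substantial fixed loss, which is unlikely from such concentrated extracts.

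The later harvest should therefore read about 1.5 times the earlier one in cyanidin-3-glucoside equivalents per gram of dry fruit. Both absolute values may be slightly low, but the ranking and the roughly 50% advantage should hold.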